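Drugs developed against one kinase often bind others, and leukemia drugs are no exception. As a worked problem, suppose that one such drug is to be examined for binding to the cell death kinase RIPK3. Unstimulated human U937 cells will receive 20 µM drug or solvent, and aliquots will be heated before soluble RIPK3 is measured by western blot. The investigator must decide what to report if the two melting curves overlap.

Overlapping curves would leave the question unanswered. In unstimulated U937 cells, this cellular thermal shift assay detects no RIPK3 shift with 20 µM GSK′872, a standard inhibitor that binds the purified kinase domain. An assay that misses a known binder cannot exclude an unknown one.

The appropriate material is purified human RIPK3 kinase domain. Each 25 µl reaction contains 6.5 µg protein and SYPRO Orange, whose fluorescence follows unfolding. Test the drug in threefold dilutions from 30 µM, alongside solvent and 30 µM GSK′872. Warm the reactions from 25 to 80 °C at 1 °C per minute and compare their melting temperatures. Then confirm the outcome in a kinase activity assay, again controlled with GSK′872.

These measurements describe binding outside the cell only. Report a drug that shifts and inhibits the protein as an inhibitor of purified RIPK3. When it does neither and GSK′872 does both, report that it probably does not target the kinase domain.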